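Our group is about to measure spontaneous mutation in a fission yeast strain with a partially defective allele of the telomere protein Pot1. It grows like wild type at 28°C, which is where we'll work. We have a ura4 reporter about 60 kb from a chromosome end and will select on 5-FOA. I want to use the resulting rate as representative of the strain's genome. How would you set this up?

First find out whether that position is representative. In budding yeast, faulty capping can leave hypermutable single-stranded DNA tens of kilobases from a telomere without slowing growth. Whether your allele does so needs its own test.

Measure rates in mutant and wild type with ura4 at that same site, using at least twelve independent cultures each at 28°C. If the mutant is higher, repeat at sites progressively farther inward. A fading excess points to the telomere, whereas a constant one suggests a general mutator. Take your representative rate from interior sites where the ratio has levelled off.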